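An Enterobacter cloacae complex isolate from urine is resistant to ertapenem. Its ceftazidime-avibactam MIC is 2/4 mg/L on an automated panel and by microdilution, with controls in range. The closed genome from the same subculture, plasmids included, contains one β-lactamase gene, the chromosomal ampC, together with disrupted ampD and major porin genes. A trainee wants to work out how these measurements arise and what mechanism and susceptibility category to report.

Begin with what happens in a well. Bacteria grow when too little intact ceftazidime reaches their penicillin-binding proteins. That amount depends largely on how quickly the drug enters and how quickly enzymes destroy it. The MIC is the lowest tested concentration that prevents visible growth.

1. Account for the inhibitor. Avibactam, held at 4 mg/L, blocks serine enzymes such as AmpC and KPC. When these are the cell's defense, ceftazidime survives and the MIC usually falls.

2. Identify other routes to a low MIC. Metallo-β-lactamases escape avibactam but need zinc. Standard media apparently provide too little for some producers to show resistance, so two methods can agree on susceptibility despite a functional enzyme. A damaged metallo-β-lactamase gene can also leave a carrier susceptible. With MICs alone, we would therefore need a direct test for NDM, VIM and IMP.

3. Ask whether those routes exist here. Both require a metallo-β-lactamase gene. The finished sequence covers the chromosome and plasmids of the culture tested, and its only β-lactamase gene is ampC. There is no such metalloenzyme for the medium to conceal, so the ordinary interpretation holds.

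4. Explain the ertapenem result. Loss of AmpD raises AmpC production, while porin loss slows drug entry. AmpC attacks ertapenem poorly, but abundant enzyme can cope with the reduced inflow.

5. Explain the combination result. Avibactam disables that AmpC, allowing enough ceftazidime to reach its targets. Genotype and phenotype agree.

6. Apply the breakpoint. The controls are acceptable, and 2/4 mg/L lies two doubling dilutions below the susceptible limit of 8/4 mg/L.

Report the isolate as susceptible to ceftazidime-avibactam, with ertapenem resistance consistent with AmpC overproduction and porin loss. No further carbapenemase assay or zinc experiment is needed.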